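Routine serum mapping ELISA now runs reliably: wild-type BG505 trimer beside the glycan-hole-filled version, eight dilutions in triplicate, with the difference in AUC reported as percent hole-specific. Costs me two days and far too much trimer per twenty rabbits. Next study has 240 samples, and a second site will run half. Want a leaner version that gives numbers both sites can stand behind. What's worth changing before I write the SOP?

I'd cut the replicates first, then reduce the trimer per well, and keep most of the dilution range. Neighboring dilutions already support each other in an AUC, whereas a single dilution is unreliable across sera of different titers.

Test this on your existing data by recalculating the percentage from duplicates, from single wells, and from fewer dilutions spanning the same range. Decide beforehand what agreement you need, perhaps within 10 percentage points. My starting design would be six fourfold dilutions in duplicate, which halves the wells from 48 to 24 per serum. Eight dilutions in single wells takes only 16, and is the better choice if the reanalysis supports it and you repeat about 15 percent of samples on another day.

I'd also rename the readout "percent binding lost on hole filling." If your filled trimer includes the 289 knock-in (P291S), it can also block neighboring C3/V4 antibodies, so "hole-specific" may be an overestimate. How much this affects rabbit ELISAs is uncertain, so test a few sera once against separate 241, 289 and 465 knock-ins, N339A and a 357 to 360 mutant. Loss with 241 that spares the last three supports the hole, while losses among those three suggest C3-region antibodies. Loss with 289 alone leaves the epitope unresolved.

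Half-area plates will roughly halve trimer use again. If you coat directly, try streptavidin or tag capture, titrating trimer from about 2 down to 0.25 micrograms per mL. I'd only move to 384 wells if both sites have suitable liquid handling. Overnight coating followed by a one-day assay should be manageable.

Always put both trimers for a serum on the same plate. Include blanks, a reference serum pool, a hole-specific monoclonal such as 10A if you are filling 241/289, and an antibody such as PGT145 to confirm comparable loading of folded trimer. Supply both sites with single-use aliquots from the same lots of trimers, controls and conjugate, since glycan occupancy can vary between preparations.

In the SOP, fix the development time, blank subtraction and integration over log dilution, and use one shared script. Set a minimum wild-type AUC below which no percentage is reported, because weak sera give unstable ratios. Report both AUCs, and retain negative differences.

Before starting, have both sites run the same 15 to 20 blinded sera on two days and check bias against your agreed limit. Then balance treatment groups across sites, keep each rabbit's time points together, and share 10 percent of samples to catch drift.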